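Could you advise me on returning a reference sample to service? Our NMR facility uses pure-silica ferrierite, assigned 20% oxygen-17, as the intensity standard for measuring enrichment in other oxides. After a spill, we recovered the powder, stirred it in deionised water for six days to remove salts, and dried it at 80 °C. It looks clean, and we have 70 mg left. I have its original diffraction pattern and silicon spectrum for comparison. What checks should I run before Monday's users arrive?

The usual approach is to repeat the diffraction and 29Si measurements and approve the powder if they match, but neither establishes its isotope content. Even hydrophobic ferrierite trades framework oxygen with liquid water at room temperature, and the bonds re-form with little structural trace.

Withdraw the 20% assignment until you have recalibrated it. Weigh the dry powder and record a short-flip-angle 17O MAS spectrum alongside an independent standard that has stayed dry. Use matching conditions and normalise by mass, scans and oxygen content to obtain the present enrichment, x. Triple-quantum MAS, which excludes mobile water, can confirm that the remaining label is in the framework.

Then calculate the exchanged fraction, f = (x − x0)/(xw − x0), with x0 = 20% and xw = 0.04%. Expect to have lost about a tenth, which would inflate your users' results by a similar proportion. That guide rests on limited uptake evidence, and the measurement carries several percentage points of uncertainty, so repeat it. Assign the measured value with its uncertainty, and store the powder dry.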